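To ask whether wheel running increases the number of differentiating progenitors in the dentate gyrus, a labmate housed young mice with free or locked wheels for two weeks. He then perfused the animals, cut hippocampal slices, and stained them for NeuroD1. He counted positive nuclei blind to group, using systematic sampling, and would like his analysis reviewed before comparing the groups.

Reading NeuroD1 as a sign of neurogenesis is standard, but it fails for bulk mRNA from cultured postnatal slices, where the level can persist while granule cell production falls about 90%. DCX and Hes5 follow that decline better in untreated cultures.

These slices, however, came from perfused animals and were never cultured, and he counted individual cells. NeuroD1 remains a sound cellular marker of differentiating progenitors in vivo. He should proceed as planned, estimating positive nuclei per dentate gyrus and comparing groups with each mouse as one replicate.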